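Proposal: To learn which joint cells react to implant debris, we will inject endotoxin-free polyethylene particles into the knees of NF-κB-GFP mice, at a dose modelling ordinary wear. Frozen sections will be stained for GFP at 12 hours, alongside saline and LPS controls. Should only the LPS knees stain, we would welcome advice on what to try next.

Review: Your stain is validated with a fierce stimulus and then asked to judge a gentle one. Conditions that suit a large response can leave a smaller one at background, so that "less" reads as "none". The drug CX-5461 teaches a similar lesson. A dose that stresses well-fed cancer cells seems inert without glutamine, for unknown reasons, yet a higher dose can show that the cells remain capable of responding.

Blank knees might likewise lead you to dismiss responsive cells. That is only a suspicion for joints, but reporter lungs inflamed by carbon nanoparticles can lack staining in every cell type, probably through insufficient sensitivity.

More debris would no longer model ordinary wear, so change the readout. Find the transcriptional peak in whole synovium, then sort macrophages and fibroblasts from at least four independent preparations per treatment. Measure Cxcl1, Cxcl2, Tnf, Nfkbia and Nfkbiz by qPCR against the same population from saline controls. Accept a reproducible rise in several targets as a response, with or without GFP.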